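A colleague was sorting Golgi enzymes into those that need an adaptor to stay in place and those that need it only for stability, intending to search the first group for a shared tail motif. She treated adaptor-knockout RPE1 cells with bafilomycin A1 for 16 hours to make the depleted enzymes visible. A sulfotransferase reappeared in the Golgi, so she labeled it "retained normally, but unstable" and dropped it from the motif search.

That label is premature, and it could remove a true client from the search. A poorly retained enzyme can also build up in the Golgi under lengthy bafilomycin treatment, apparently because departure is blocked. Both of her categories could therefore give the same picture.

She should base the classification on immunoblots of lysosomes prepared in the drug's absence. Four samples are needed: wild-type and knockout cells left alone, and both after 24 hours with E64d, leupeptin and pepstatin A. Having checked the fractions for Golgi and ER material, she should measure intact enzyme and low-molecular-weight pieces against a lysosomal membrane protein. Detecting the cytosolic tail helps, as it can persist after a luminal staining epitope is gone.

A knockout increase with fragments would argue for reinstating the enzyme. So would an increase seen only with protease inhibitors, since ongoing digestion can make untreated knockout lysosomes look emptier than controls. The effects of both treatments depend on the cell line, so an enzyme that gives no signal should be marked as unclassified.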